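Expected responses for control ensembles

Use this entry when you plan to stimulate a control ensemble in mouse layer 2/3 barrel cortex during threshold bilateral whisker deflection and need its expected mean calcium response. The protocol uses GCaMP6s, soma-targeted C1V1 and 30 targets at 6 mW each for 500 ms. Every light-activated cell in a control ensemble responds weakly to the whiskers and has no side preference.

Apply one discount to the whole ensemble. A common discount misleads when targets include strongly driven, contralateral-preferring cells, because those reach their summed light and whisker responses on average. Control ensembles contain none, so there is nothing to exempt.

1. Randomly interleave light-only, bilateral-only, paired and blank trials, at about 15% each, among the unilateral task trials. This spreads any drift evenly across conditions.
2. Average the activated targets over 500–1,000 ms after onset to obtain P for light, S for whiskers and C for the pairing. Pooling is appropriate because all these cells belong to one class.
3. Calculate D = P + S − C from a few pilot sessions. Expect about 0.1 ΔF/F, the usual shortfall of untuned targets under this protocol, but keep your own value because it reflects your rig.
4. Subtract D from the sum in later sessions, since the plain sum would run high. If P were 0.35, S were 0.02 and D were 0.10, the expectation would be 0.27 ΔF/F. Enter P + S − D as the prediction for the entire ensemble.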